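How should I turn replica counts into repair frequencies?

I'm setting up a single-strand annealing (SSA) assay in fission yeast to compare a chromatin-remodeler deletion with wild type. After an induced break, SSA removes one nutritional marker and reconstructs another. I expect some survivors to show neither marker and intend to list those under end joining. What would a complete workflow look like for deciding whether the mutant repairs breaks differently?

Sequence some of those double negatives before giving them a pathway. In S. pombe fft3Δ, with an HO-cut reporter that loses his3+ and rebuilds LEU2, most or all of them carry the SSA product. For unknown reasons they fail under selection, even after seven days of colony growth and two on replicas at 30°C. Calling them end joining creates a false switch. SSA is the best bet in a similar mutant, but check each strain, including wild type.

1. Log double negatives as unassigned. Pick 10–20 per strain from the nonselective plate and streak for single colonies.

2. Amplify and sequence the reconstructed marker and cut site, alongside parental and marker-positive controls. Call SSA when the marker is rebuilt and the intervening DNA is missing. Call end joining only on seeing its junction. Failed reactions get no call.

3. Calculate f, the fraction of tested clones with the SSA product. For a representative sample, total SSA = plate-scored SSA + (f × double negatives). Correct for uninduced background and put a binomial interval on f.

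4. If the growth failure itself matters, try restreaking confirmed SSA clones with and without selection and incubating longer. Growth may not return. In clones that stay negative, examine the whole marker sequence and its expression.

5. Follow cutting over 0–5 hours by qPCR across the break, relative to an uncut locus. In fft3Δ, expect about half the wild-type cutting by five hours.

6. Follow repair by qPCR across the rebuilt junction, dividing by each strain's 24-hour value. Expect fft3Δ product to be late even then. This adjusts for how much cutting occurs but not when, so consult the cutting curves, as slower cutting could contribute.

7. Present survival, timing and junction type separately. The fft3Δ strain survives induction less well, but neither poor survival nor delay implies more end joining.

Keep plate scoring where it agrees with the DNA, and count every clone with an SSA junction as SSA.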